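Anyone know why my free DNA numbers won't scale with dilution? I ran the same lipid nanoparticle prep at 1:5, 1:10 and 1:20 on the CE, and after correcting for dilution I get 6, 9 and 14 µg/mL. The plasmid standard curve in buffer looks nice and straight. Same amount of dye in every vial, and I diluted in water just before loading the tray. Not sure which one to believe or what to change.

I wouldn't trust any of them yet, and my first change would be to stop diluting in water. Use the standards' buffer, adding the same amount of formulation buffer to every vial overall so the salt matches. These are the likely causes, in order:

- Salt falls with each dilution. With electrokinetic injection, that loads proportionally more DNA and inflates the corrected result. Use pressure injection and areas corrected for migration time.
- Water may be releasing DNA from the particles. Reinject after 30 and 60 minutes, since a growing free peak suggests leakage, and use isotonic buffer if so.
- Dye may be running short at 1:5, because particles can take it up. If doubling the dye raises that result much more than the standards, increase it throughout.
- Background gets multiplied by the dilution factor. Your vials read 1.2, 0.9 and 0.7 µg/mL, so an offset near 0.5 could explain this. Check the curve's intercept and run a blank after a sample.

Next, run all three dilutions in matched buffer, with and without a 1 µg/mL plasmid spike. Poor recovery points to dye or injection effects, while good recovery with climbing results suggests leakage or background. Report from dilutions that agree within about 15% and recover 80–120%. If recovery stays off, use standard addition at one fixed dilution.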